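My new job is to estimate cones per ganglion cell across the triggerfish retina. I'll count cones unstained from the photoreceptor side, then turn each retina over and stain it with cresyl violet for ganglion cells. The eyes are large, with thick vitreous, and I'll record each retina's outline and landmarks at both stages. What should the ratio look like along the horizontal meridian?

Shrinkage between counts would be most people's concern, but the outlines and landmarks let me correct for it.

What bothers me is that only one count needs something to pass through a coating. Anything screened off tends to be undercounted. Coarsely ground kidney stones can culture negative for a related reason, probably because the microbes never get out.

Here leftover vitreous would keep dye from ganglion cells without altering my cone count. The ratio would rise, and I could mistake that for heavy pooling of cone signals.

I expect a low ratio along a streak, but that's also where the gel can stick hardest. It can probably fragment the streak and cut the peak two- to threefold while the periphery looks fine. I'll remove it carefully, recheck the meridian, and compare staining there with the edges before dividing anything. If the band is faint, I'll start again with a spare retina.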